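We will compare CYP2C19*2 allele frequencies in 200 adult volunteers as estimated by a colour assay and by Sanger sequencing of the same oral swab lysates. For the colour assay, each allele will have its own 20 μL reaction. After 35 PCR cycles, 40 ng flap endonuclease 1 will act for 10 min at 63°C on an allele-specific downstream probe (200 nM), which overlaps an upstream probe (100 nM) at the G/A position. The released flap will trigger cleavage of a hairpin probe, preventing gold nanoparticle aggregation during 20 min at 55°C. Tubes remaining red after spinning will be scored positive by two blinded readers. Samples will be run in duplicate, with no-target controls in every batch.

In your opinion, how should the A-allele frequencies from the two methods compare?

Flap endonuclease 1 cuts efficiently only when the downstream probe pairs correctly at the overlap, giving good G/A discrimination. Separate reactions make heterozygotes red in both tubes and homozygotes red in one.

Could background cleavage of the mismatched probe turn homozygotes into apparent heterozygotes? It would have to release enough flap in 10 minutes to keep the nanoparticles dispersed. Mismatched cleavage is far slower, whereas 35 cycles supply ample target for the matched reaction, so the colours should separate clearly. Duplicates and blinded readers should catch occasional ambiguous tubes.

Because both methods genotype the same lysates, sampling variation is shared. I expect the A-allele frequencies to be identical or nearly so.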